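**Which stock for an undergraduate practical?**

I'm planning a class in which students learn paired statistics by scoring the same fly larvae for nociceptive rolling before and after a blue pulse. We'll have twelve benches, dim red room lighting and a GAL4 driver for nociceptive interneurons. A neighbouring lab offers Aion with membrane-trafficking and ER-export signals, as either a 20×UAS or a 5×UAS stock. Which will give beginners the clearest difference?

**Best answer**

You are choosing a dose for a tool whose delivery has already been boosted, and judging it by a difference. Such a tool needs less expression, and a surplus can shift the starting value. A stronger switch then buys you a smaller contrast.

For your class, the boost comes from the two signals, and the starting value is rolling before the pulse. If many larvae already fail to roll, students will record pair after pair of "no, no" and conclude that silencing does little.

Ask for the 5×UAS stock. It provides enough of this Aion to inhibit these neurons, whereas the 20×UAS version weakens nociception before activation. The cause hasn't been identified, so don't count on a darker classroom to rescue the stronger stock. Rear the cross in darkness on retinal food, and rehearse under your room lighting, confirming that unpulsed larvae roll like parental and no-retinal controls. Then try 460 nm at 0.08 mW/cm² for 30 seconds, and tell the students to expect fewer rolls, with some larvae still responding.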